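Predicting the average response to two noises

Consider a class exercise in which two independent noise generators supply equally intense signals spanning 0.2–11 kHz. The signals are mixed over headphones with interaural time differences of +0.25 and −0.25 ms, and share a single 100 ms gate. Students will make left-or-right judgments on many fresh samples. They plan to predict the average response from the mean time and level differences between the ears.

Ordinary averaging is appropriate for this exercise. It falls short when a noise overlaps its own copy delayed by about 0.5–8 ms, because listeners then favor the lead although unweighted time differences center near zero. Here the waveforms are independent and begin and end together, so neither is a lead.

Calculate interaural level and time differences in each band, then average over time, bands and samples. The equal intensities and mirrored timing make both averages approach zero. Individual judgments may vary, but the class should predict no average preference for either side.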